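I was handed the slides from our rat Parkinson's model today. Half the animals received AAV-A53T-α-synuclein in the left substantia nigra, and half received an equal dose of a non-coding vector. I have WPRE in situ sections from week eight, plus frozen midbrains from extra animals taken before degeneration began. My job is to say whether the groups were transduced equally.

My instinct is to compare optical density, but that could make a properly injected control look underdosed. Non-coding RNA probably stays nuclear or degrades sooner, so I should predict weak puncta beside filled synuclein cells, even after substantial neuron loss. That expectation rests on little evidence, so I'll inspect counterstained cells at high magnification.

I'll trace the territory containing any labeled cells through the series and divide its area within the nigra by total nigral area. To claim equal delivery quantitatively, I'll measure vector DNA in those early midbrains.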